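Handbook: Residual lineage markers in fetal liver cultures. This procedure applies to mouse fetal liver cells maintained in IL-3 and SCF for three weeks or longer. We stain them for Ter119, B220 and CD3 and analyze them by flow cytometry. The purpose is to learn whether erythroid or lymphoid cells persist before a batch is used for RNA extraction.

Signals in this assay arise from autofluorescence, spillover, specific staining and nonspecific binding. Prolonged IL-3 culture favors mast cells, whose nonspecific binding creates a wide, faint population. A fluorescence-minus-one (FMO) control captures only the first two sources, so gating on it can suggest erythroid or lymphoid cells that are absent.

1. Stain FcεRIα in a separate channel to identify mast cells.
2. Alongside each full stain and FMO, prepare the complete panel with isotype controls replacing the lineage antibodies. Match isotype, fluorochrome and concentration so that background binding is comparable.
3. Preincubate all three with heparin and Fc block, since Fc block alone may fail. Use the lowest heparin dose that brings isotype signal near the FMO without weakening true positives.
4. Gate above the isotype tube's faint population to exclude any remaining binding. Confirm that fresh marrow positives still register.
5. Include an isotype tube without heparin, because the evidence is qualitative and comes from marrow cultures. Its excess events should be mainly FcεRIα-positive and shrink with heparin. Otherwise, review viability, antibody amounts and compensation.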